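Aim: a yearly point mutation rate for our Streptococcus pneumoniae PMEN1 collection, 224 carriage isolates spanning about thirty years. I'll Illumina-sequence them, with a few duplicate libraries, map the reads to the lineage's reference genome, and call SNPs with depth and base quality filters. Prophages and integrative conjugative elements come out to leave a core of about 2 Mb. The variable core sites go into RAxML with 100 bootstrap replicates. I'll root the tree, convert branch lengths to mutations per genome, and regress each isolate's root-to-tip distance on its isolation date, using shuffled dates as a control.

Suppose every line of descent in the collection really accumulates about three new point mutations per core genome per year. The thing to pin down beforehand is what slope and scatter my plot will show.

Let's first draw what mutation alone would give. Three changes a year adds about 90 over thirty years, with Poisson scatter of roughly ten mutations around the line. Now we ask what each step lets through.

Culture, library preparation and sequencing can add a few false or laboratory-derived SNPs. We would need tens per genome, tracking isolation date, to shift the slope much. That is unlikely after filtering, and the duplicate libraries will reveal the technical noise.

Next, removing prophages and conjugative elements looks as though it leaves a clonal core. But pneumococci are naturally transformable, and during carriage PMEN1 replaces ordinary chromosomal segments with DNA from other strains. A tract of several kilobases at about 1% divergence brings dozens of SNPs at once, equal to a decade or more of mutation. These are real bases, so they pass quality filters and reproduce in duplicates. RAxML then counts them as independent substitutions, potentially with excellent bootstrap support.

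Is that enough to matter? Imports would only have to match the point mutations to double our expected slope, and in this lineage they typically contribute several times more, roughly five to ten times. They also arrive in bursts, lifting whole clades by hundreds of SNPs. Shuffling dates won't correct this, because imports accumulate with time too.

So we should expect a badly scattered plot with weak correlation and a slope probably well above three, very roughly 15–30 per genome per year, although a few heavily recombined clades could pull it almost anywhere. To recover the mutation rate, we should run Gubbins or ClonalFrameML on the full-length alignment, exclude imported tracts and rebuild the tree, converting branch lengths using the number of sites actually analysed. We should then see a much tighter line near three per year, or about 1.5 × 10⁻⁶ per site per year.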